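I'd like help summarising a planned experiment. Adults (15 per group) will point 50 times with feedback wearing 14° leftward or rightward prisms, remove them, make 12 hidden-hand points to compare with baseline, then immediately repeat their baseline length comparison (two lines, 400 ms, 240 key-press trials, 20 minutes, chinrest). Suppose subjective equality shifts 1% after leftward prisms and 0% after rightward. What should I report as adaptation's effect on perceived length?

Report a shift of about 1% in relative perceived length after leftward adaptation, and no detectable shift after rightward adaptation, averaged over the 20 minutes of testing. State which side's line came to look longer, and give confidence intervals for each change and for the difference between groups. That difference is the test of whether the effect depends on prism direction, and the means alone won't tell you whether it is reliable with 15 people per group.

The comparison is sound because both groups wear goggles, make the same movements and repeat the same task. Practice or fatigue should affect them similarly, so neither readily explains a shift in only one. The hidden-hand points establish whether each group adapted. You should see errors to the right of baseline after leftward prisms and to the left after rightward prisms, typically of several degrees.

One might wonder whether adaptation from 50 movements lasts through the length test. For fading to hide an effect, most of it would have to disappear within the first few minutes. What removes prism adaptation quickly is reaching while seeing the hand, which supplies an error to correct. Your participants get no such feedback during the hidden-hand points, and then sit in a chinrest pressing keys. Under those conditions, aftereffects generally fade slowly, over tens of minutes or longer. Some decline could make the average a little smaller than the initial shift, but it would not create the leftward effect, and both groups face the same delay.

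Assuming the pointing and statistics bear it out, you could write: "Leftward prism adaptation shifted the point of subjective equality by 1% of line length during the 20 minutes after exposure, whereas rightward adaptation produced no detectable change."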